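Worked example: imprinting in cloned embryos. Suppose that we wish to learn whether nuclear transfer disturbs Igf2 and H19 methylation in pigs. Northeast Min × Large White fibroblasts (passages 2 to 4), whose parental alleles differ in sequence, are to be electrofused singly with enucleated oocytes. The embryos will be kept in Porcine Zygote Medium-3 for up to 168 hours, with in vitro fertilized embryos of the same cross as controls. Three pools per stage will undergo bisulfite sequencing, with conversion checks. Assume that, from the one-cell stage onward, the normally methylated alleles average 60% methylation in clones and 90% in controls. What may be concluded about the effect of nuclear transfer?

A clone inherits its donor cell's methylation, so the first question is whether the 30-point deficit could predate fusion. Cells at passages 2 to 4 have undergone roughly 5 to 15 doublings in culture. Falling from 90% to 60% over ten doublings requires a net loss of about 4% per doubling, across much of the population. Imprints are normally maintained far more faithfully in early-passage fibroblasts, and even a generous 0.5% loss per doubling would remove only four or five points. Culture erosion is therefore an unlikely explanation, although bisulfite sequencing of spare donor cells would cheaply establish the starting value.

The early appearance of the deficit does not require it to be inherited. The transferred nucleus enters cytoplasm capable of active demethylation and replicates before first cleavage. One replication without maintenance would take 90% to 45%, so a partial failure could yield 60% within a day. Both groups share the same medium, which makes embryo culture alone a poor explanation for the difference.

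Template scarcity also deserves consideration. A pool of 50 one-cell embryos holds only about 50 to 100 copies of each parental allele, and bisulfite damage may leave ten or fewer amplifiable. One such pool could stray by 15 points or more. However, 20 blastocysts supply roughly a thousand copies, and sampling noise would not favour the same direction across pools and stages. The sequence differences prevent preferential amplification of the normally unmethylated allele from masquerading as loss, while the conversion checks exclude falsely high control values.

The reasonable conclusion is that nuclear transfer disturbs methylation at the Igf2 and H19 regions examined, removing about a third of the normal level early, without recovery during preimplantation culture. This applies to the procedure as a whole, including enucleation, fusion and activation. It does not identify the responsible step or establish altered expression.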